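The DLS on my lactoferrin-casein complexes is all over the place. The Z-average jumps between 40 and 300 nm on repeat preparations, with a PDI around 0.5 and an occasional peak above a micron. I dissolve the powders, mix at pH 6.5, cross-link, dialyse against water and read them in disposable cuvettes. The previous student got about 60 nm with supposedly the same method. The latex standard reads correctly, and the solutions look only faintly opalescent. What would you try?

I'd first replace the water dialysis with dialysis against your mixing buffer, say 10 mM MES at pH 6.5 with 10 to 20 mM NaCl. These complexes are electrostatic, so drifting pH and salt can cause clumping, and a few clumps dominate DLS even in nearly clear samples. At a PDI of 0.5, the Z-average means little.

Next I'd suspect undissolved casein and inconsistent mixing. Hydrate the stocks overnight in the cold, spin at 10,000 g, filter at 0.45 µm and recheck concentrations. Mix at about 1 mg/mL with a fixed order and rate, and try several ratios, since aggregation peaks near charge neutrality.

Cross-linking could also be joining particles. You don't name the reagent, but glutaraldehyde needs quenching, EDC must be freshly dissolved, and transglutaminase needs consistent activity and a defined stop. Try halving both dose and protein concentration.

To locate the trouble, measure three parallel preparations after mixing, cross-linking and dialysis, alongside a control without cross-linker. Read each three times, as jumps within one cuvette suggest dust or settling clumps. Avoid filtering the finished complexes, which can hide the problem.

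If 60 nm still eludes you, check the student's records for casein type, any final filtration, and whether that figure was a Z-average or the usually smaller number mean.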